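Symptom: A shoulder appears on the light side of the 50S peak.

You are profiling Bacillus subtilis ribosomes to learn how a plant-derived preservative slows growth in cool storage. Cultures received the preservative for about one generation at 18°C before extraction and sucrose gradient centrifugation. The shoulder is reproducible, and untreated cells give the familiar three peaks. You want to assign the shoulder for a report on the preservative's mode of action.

Such shoulders arise when new subunits stall during construction, when ribosomal proteins run short, or possibly when cells are damaged. A drug need not target ribosomes to produce one. In E. coli, roughly a doubling in vancomycin at 15°C can generate ~40S material, exactly where real 50S precursors run. Lysis is suspected, but the evidence is slight and may not carry over to Bacillus, so test it in your strain.

1. **Repeat with fuller controls.** Determine generation time and minimum inhibitory concentrations (MICs) at 18°C. Include vehicle, tetracycline and vancomycin at each sampling, without presuming that either antibiotic leaves the profile normal.
2. **Find the onset.** This is the most useful change. Give [14C]-uridine together with the treatment, then collect radioactivity and A260 profiles at around 1%, 15% and 100% of a generation. Regard a shoulder that only emerges late as possible damage.
3. **Watch for lysis.** Check for falling turbidity and RNA in the medium. If you find lysis, or vancomycin adds a peak, work from the preceding samples.
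4. **Examine the RNA.** Assign the shoulder using absolute 16S and 23S quantities. Map 5′ ends by primer extension and calculate immature/total for each rRNA. Use the same vehicle fractions as your baseline, because free subunits normally include unprocessed RNA.
5. **Examine the proteins.** Use mass spectrometry with 15N-labeled ribosomes as the standard. Absent late-binding proteins fit either breakdown or incomplete assembly, so search for assembly factors as well.
6. **Test recovery.** Wash away the preservative and add unlabeled uridine in 1000-fold excess. Productive precursors should transfer label to mature particles, which may take hours in the cold. Treat vehicle cells identically, since residual label keeps entering ribosomes for a while.
7. **Exclude protein shortage.** Report direct assembly inhibition only if bulk translation, cell-free translation and ribosomal protein synthesis all continue normally above the MIC.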